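Biological functions share parts and support, so removing one often damages another, and the first then seems more important than it is. In fly motor neurons, prolonged silencing of the release gene Rbp also lowers its partner Unc-13, possibly through coordinated regulation. Confirming that Rbp has fallen therefore cannot show how much of the weakened transmission is directly due to it.

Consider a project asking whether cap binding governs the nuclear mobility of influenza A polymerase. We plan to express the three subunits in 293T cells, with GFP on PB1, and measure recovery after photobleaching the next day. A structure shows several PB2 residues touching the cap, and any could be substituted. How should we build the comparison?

The substitution corresponds to the silencing, and cap binding to Rbp. The counterpart of Unc-13 is a slow host partner, RNA polymerase II (Pol II). Weakening that contact could hasten recovery and make caps look like an anchor. Here, though, it is association that is at risk, so measuring the partner's abundance would not suffice.

Nor does assembly establish selectivity. F363A forms normal trimers, keeps under a fifth of their usual Pol II, and diffuses about four times faster, probably in part for that reason. F404A preserves both association and mobility.

Begin by testing each candidate for loss of direct cap binding and cap-dependent transcription. This matters especially for F404A, which is fully active in some laboratories' reporter assays. Next, affinity-purify through PB1 and blot for endogenous serine-5-phosphorylated Pol II, normalising to recovered complex. Take forward only cap-defective mutants that retain Pol II, ideally two, and image about thirty cells each over three transfections.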